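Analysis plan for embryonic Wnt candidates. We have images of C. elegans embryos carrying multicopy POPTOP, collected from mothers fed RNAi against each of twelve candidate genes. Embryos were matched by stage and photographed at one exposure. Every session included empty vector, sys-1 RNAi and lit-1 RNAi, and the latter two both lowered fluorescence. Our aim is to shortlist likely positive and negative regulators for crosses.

We will interpret fluorescence in the conventional direction. That choice would be unsafe in the L4 somatic gonad, where POPTOP can climb along with nuclear POP-1 and removing the activator LIT-1 doubles or triples it. Assigning a role there requires POP-1 localization and a separate output such as cell fate. Our material is embryonic, however, and reducing lit-1 dims it, as loss of an activator should. The reversal is absent under our conditions.

For each embryo, we will subtract background from mean intensity and divide by the background-corrected mean of that session's vector controls. Cutoffs will come from the spread among control plates. Genes whose knockdown reproducibly lowers the signal will be listed as candidate positive regulators, and those whose knockdown raises it as candidate negative regulators. Both groups will proceed directly to crosses.

Because experience with this reporter differs among laboratories, the analyst will confirm that both pathway controls still dim in any added session. The shortlist will apply only to the stage imaged.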